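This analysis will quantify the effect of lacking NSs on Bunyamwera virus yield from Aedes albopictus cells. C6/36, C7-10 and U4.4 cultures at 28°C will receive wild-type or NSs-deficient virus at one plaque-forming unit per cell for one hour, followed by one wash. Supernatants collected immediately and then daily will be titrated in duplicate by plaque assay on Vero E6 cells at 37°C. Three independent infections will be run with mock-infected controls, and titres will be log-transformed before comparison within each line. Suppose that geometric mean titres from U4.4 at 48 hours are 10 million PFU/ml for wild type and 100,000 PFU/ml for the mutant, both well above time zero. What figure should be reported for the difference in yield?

We start with 7 log10 PFU/ml against 5, a gap of two logs. Suppose that figure proved wrong despite clean mocks and low time-zero titres. The step those controls can't see is the conversion of virus in the supernatant into countable Vero plaques.

Could Vero cells register a different fraction of the virus than mosquito cells would? They could, but we are comparing two viruses grown in the same line and titrated on the same cells, so a shared efficiency factor cancels. To erase our gap, the mutant would have to plaque about a hundred times less efficiently than wild type. NSs is nonstructural and the entry glycoproteins are unchanged, so we have little reason to expect a large difference in entry.

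Could losing NSs suppress plaques after entry? In interferon-competent cells that would be a serious concern, because NSs counters the interferon response. Vero E6 cells cannot make type I interferon, which removes the main route to that bias. Mutant plaques may be smaller, but missing 99 of every 100 is implausible in a readable assay. Leftover inoculum doesn't explain the titres either, since both are well above time zero.

We should report a 100-fold lower infectious yield for the NSs-deficient virus from U4.4 cells at 48 hours, measured as Vero E6 PFU. That is a 2.0 log10 reduction, or 1% of wild-type yield, with a confidence interval calculated from the log titres of the three independent infections.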